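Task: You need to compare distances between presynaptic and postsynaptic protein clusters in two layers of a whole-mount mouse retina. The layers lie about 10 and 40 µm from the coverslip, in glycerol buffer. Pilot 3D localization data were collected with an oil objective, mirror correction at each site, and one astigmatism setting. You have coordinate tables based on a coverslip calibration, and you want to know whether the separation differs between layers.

Each z coordinate comes from the ellipticity of a blinking spot. With depth, the small mismatch between glycerol and oil builds up higher-order spherical aberration that outlasts correction and makes spots rounder. Your calibration reads this as proximity to focus. Axial separations in the deeper layer can therefore shrink, imitating a biological difference.

To diagnose the problem, move the stage by known steps in both layers. After allowing for focal shift, undersized z shifts indicate weakened encoding. Crisp lateral images do not rule it out.

To remedy it, reacquire with stronger astigmatism at greater depth. Simulate your point spread function in each layer, refocusing and subtracting only the mirror's corrected modes. Fit spots at trial amplitudes and select the amplitude that recreates the coverslip curve of wx − wy against z. Apply it on top of the local correction. Rescaling the pilot coordinates would magnify their noise too.

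Repeat the stage test in both layers before comparing distances. Restored encoding does not by itself establish absolute accuracy, so check any absolute distances against a structure of known size.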